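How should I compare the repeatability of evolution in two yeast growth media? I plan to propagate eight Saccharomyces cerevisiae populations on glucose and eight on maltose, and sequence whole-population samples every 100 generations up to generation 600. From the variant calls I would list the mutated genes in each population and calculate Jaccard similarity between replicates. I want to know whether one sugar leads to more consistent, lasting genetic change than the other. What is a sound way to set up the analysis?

Calculate similarity twice, with and without mutations detected at only one time point, and compare the size of the gap between sugars.

Jaccard similarity is J = |A∩B| / |A∪B|. A gene hit briefly in just one population enlarges the union but not the intersection, so a medium with more of these unshared transients can look less parallel even if its lasting changes are just as repeatable. In Bacillus velezensis pellicles, removing transients raises J in both monocultures and cocultures and leaves their difference no longer significant. For yeast, that is a risk to check, as follows.

1. Remove ancestral and synonymous variants, and those below 5% cumulative frequency within a population. Transients can survive this cutoff.
2. Build two gene sets per population, one from all remaining mutations and one from those detected at two or more time points. Keep mutations that fluctuate as well as those that fix.
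3. For each version, subtract the mean J among maltose pairs from the mean among glucose pairs. Test this gap by shuffling sugar labels among the sixteen whole populations and recalculating it, since pairs sharing a population are not independent.
4. Tabulate each population's share of transient-only genes and how many recur in other replicates. See whether these track sugar, depth or sequencing batch.
5. Restore high-frequency mutations first seen at generation 600, which had no chance to appear twice, and see whether the answer changes.

If the gap shrinks towards zero, it depended on transients, and a larger unshared fraction in the low-J medium points to dilution. If it stays about the same size but loses significance, suspect lower precision from the smaller sets rather than equal parallelism. If it holds, transients are not the sole cause.

Report both versions, and say that one sugar produces more repeatable lasting change only if the persistent sets support it.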